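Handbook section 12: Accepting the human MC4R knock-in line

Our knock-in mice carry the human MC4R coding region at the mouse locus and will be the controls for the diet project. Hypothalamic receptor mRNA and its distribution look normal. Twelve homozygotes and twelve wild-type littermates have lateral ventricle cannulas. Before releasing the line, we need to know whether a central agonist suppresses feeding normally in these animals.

1. Use α-MSH, because mice make it. Melanotan II or β-MSH may miss a defect.
2. Pilot three- to fivefold steps in wild types to find the smallest reliable dose. This matters most, because a customary 1–2 nmol can drive even an insensitive receptor to a full response.
3. Give both genotypes vehicle, that dose, and five times more. Start with 40 and 200 pmol, each in 2 µL. A deficit visible at the first can vanish at the second, which serves as the positive control. These amounts rest on limited evidence, so follow your pilot.
4. Inject two hours before darkness and measure five-hour intake, capturing the onset of night feeding. Divide by each animal's baseline to allow for individual appetite.
5. Test the genotype-by-dose interaction, since significance in one genotype alone establishes no difference.
6. Read a deficit confined to the low dose as reduced sensitivity. If knock-ins fail at both, try melanotan II and check trafficking. If all responses are maximal, go lower before accepting the line.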